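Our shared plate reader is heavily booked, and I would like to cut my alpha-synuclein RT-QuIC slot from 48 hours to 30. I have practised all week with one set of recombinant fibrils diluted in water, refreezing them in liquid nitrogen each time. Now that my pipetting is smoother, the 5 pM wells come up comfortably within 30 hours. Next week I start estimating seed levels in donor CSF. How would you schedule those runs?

Your practice tubes were repeatedly frozen after dilution in water, which may explain the improvement. Even one round can bring the rise forward markedly, five bring it further, and a weak standard like 5 pM gains most. Seeds diluted in CSF get no obvious boost, so a shorter slot could cut off real positives. Calibrating against those tubes could also understate seed levels.

Keep at least 48 hours, and book extra for a pilot. Thaw an unused aliquot of concentrate and run a new water series next to the old one. Only one laboratory's evidence supports this effect, so you need your own measure of it.

On that plate, also put 5 pM fibrils into seed-negative CSF from several people, with unseeded wells for each. Depending on the assay, CSF may hasten seeding or strongly delay it, and individuals can differ by hours. Set future bookings by the slowest donor plus a margin, adding several hours for blood contamination. Then quantify against freshly prepared CSF standards, regarding differences between people as rough estimates.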